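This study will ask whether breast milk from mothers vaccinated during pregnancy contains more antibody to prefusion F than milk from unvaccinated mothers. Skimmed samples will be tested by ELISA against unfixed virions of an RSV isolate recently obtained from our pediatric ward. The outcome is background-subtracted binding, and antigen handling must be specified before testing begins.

Plates will be coated at a controlled 20 °C for one to two hours and used immediately. Many RSV clinical isolates are less stable at 4 °C, and a day of refrigeration can remove much of a sensitive isolate's prefusion signal while total F stays unchanged. Conventional cold coating could therefore understate the milk antibodies of interest. Because the evidence for this conformational loss is limited and concerns suspended virus, every plate will include AM22 to check prefusion F and palivizumab to check total F. Refrigeration will be permitted only if this isolate demonstrably tolerates the full intended exposure.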